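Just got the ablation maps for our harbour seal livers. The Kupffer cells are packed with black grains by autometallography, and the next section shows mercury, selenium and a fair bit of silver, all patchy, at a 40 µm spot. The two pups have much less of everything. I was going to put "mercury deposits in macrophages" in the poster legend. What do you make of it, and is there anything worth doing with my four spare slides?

I'd change the legend slightly. The grains probably do mark mercury selenide, which seals accumulate with age as they demethylate dietary mercury, and the low levels in your pups fit that. But silver sulphide and selenide also develop by autometallography, so some grains may be silver. The maps give only candidates, because they show each metal whether or not it is in a form that develops. A 40 µm spot also takes in several cells, so the maps can't assign either metal to Kupffer cells.

I'd write: "Autometallographic grains in cells with Kupffer cell morphology. LA-ICP-MS of an adjacent section shows mercury, selenium and silver." That assumes the mapped section never met developer. If it did, disregard its silver.

I'd pretreat the first spare slide with potassium cyanide, which strips silver, then develop it as before and compare it with your original. Grains that persist support mercury, while a clear loss points to silver. Include known silver and mercury controls, since removal from mixed deposits may be incomplete. Follow your lab's cyanide procedures, and rinse thoroughly before the acidic developer, because acid releases hydrogen cyanide.

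Use the second, unstained, for a small map at 5 to 10 µm over a grain-rich area, measuring mercury, selenium, silver and iron. Photograph it first so you can align the map. Mercury hotspots without silver would support your reading, while coincident hotspots would suggest mixed deposits.

On the third, combine autometallography with a macrophage marker such as Iba1 or CD204, using a red chromogen so the grains stay visible. Check the antibody on other seal tissue first. Run the fourth through developer without silver, then stain it with Perls, to see how much of the dark material is haemosiderin or formalin pigment. If you can't use cyanide, keep that first slide for a repeat, or for SEM with X-ray microanalysis, which can identify the larger individual particles.

Meanwhile, plot mercury against selenium and silver, pixel by pixel, from your existing maps. If they are calibrated, a mercury to selenium molar ratio near one in the hotspots supports mercury selenide (about 2.5 to one by mass). Compare the actual silver and mercury concentrations too, since raw counts can make silver look more abundant than it is. The revised legend is sound even if you do none of this before the poster.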